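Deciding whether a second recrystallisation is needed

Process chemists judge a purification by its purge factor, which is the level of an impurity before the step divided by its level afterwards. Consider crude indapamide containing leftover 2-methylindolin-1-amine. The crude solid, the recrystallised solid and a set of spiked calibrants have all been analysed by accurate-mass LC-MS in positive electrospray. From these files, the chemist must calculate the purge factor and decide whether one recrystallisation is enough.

The decision depends on seeing the small residue in the purified crystals. This oxidisable amine can appear mainly two hydrogens below [M+H]⁺, so an empty trace at m/z 149.1073 may falsely suggest complete removal. Extract [M+H−2H]⁺ at 147.0917 ± 0.003, keeping 149.1073 as optional support. Because this preference is sparsely documented, verify it with fresh standard in matrix. Integrate only at that standard's retention time, since the protonated aminoindole degradant has an identical formula. Then divide the calibrated levels. If the residue is undetectable, substitute the detection limit and report a minimum purge factor.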